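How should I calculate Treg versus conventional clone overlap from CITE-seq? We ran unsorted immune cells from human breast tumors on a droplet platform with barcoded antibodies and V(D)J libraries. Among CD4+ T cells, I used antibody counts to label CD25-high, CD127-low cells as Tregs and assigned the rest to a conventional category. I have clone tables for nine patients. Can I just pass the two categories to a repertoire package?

Your labels come from antibody tags that report the same surface proteins a sorter sees, so they inherit the assumptions of a blood gate. Your conventional category therefore contains CD25+CD127+ cells. In breast tumors these can be activated and Treg-like, and the clones they share with Tregs can inflate your answer.

Remove doublets, set thresholds against antibody background, and make three categories: CD25-negative, CD25+CD127-low and CD25+CD127+. The supporting evidence is sparse, so use your RNA to compare them within each patient. FOXP3, CTLA4, CCR8 and LAYN support Treg-like identity, whereas CD40LG, TCF7 and ANXA1 without those genes favor conventional identity. Also flag FOXP3-poor, CXCL13-high cells inside your Treg gate.

Have the package calculate Morisita–Horn similarity for all three pairs per patient. List clones found in all three categories, and total the Treg frequencies of clones shared with each other category. Check whether rare matches depend on borderline antibody counts. Merge categories only to test sensitivity, and retain the double-positive cells, since dropping them conceals a possible intermediate.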